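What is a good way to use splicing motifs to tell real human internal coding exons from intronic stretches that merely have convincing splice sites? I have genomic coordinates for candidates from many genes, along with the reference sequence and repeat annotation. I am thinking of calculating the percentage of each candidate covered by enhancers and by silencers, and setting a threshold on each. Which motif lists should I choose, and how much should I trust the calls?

Compare each candidate with the introns beside it. In human coding genes, real internal exons carry more enhancers and fewer silencers on average than the unused stretches, called pseudo-exons. The flanks run the other way, so your percentages would leave out useful evidence.

Choose the combined six-nucleotide motif lists, ESEcomb for enhancers and ESScomb for silencers. They do better here than their component lists or binding matrices for the SR family of splicing proteins. Run this once per list:

1. Check that the candidate has at least 46 nucleotides and each adjoining intron at least 126.
2. Read the sense strand, dropping the candidate's first and last 3 nucleotides.
3. Take intronic positions −120 to −21 before it and +7 to +106 after it.
4. Mark every position inside a motif, counting overlaps once. Call the marked fraction De in the candidate and Di across the 200 flanking positions.
5. Report (De − Di) / max(De, Di). If neither region contains a motif, report zero.

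An enhancer result over +0.136 or a silencer result under −0.216 points toward a real exon. For example, silencer coverage of 0.20 inside and 0.40 outside would give −0.5 and pass. The same 0.20 with equally covered flanks would give zero and fail.

Expect each score to get about seven calls in ten right on an even mix of repeat-free pseudo-exons and mostly ancient exons with fixed splice sites. That is around ten points better than exon-only scoring for silencers, and a few better for enhancers. Genome-wide, pseudo-exons dominate and false positives will be plentiful.

Flag candidates in Alu elements, the common primate repeats, because antisense Alu pseudo-exons of 80 nucleotides or longer clear the silencer threshold on average. Young non-Alu exons show weaker contrast, so low-ranking ones can still be spliced. Use the scores to prioritize, and require RNA evidence before calling an exon real.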